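An immunologist would naturally assume that a powerful antigen gives the clearest test of competition between B cells. Yet a protein densely coated with a small chemical group favours cells recognising that group so heavily that deleting a restraining gene adds little. Sparser coating exposes the gene's effect.

Similarly, a Borrelia mutant that colonises mice poorly can match its parent in immunodeficient animals, probably because both approach the greatest burden the host supports. At a lower dose, the strains separate. In both fields, a strong input pushes unequal subjects to the same limit.

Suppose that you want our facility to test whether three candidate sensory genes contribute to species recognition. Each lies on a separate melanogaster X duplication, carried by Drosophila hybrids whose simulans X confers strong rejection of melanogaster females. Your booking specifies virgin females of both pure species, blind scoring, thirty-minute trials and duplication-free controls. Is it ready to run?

We would first ask whether the stimulus is so strong that a weakened response would still reach its limit. A melanogaster female corresponds to the dense coating or the large dose, and total rejection to the ceiling. She probably carries several redundant deterrents, so courtship can stay at zero even when a duplication changes preference. You could wrongly strike that candidate off your list.

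We therefore ask you to revise the booking. A female cannot be diluted like an inoculum, but F1 hybrid females provide a milder target that still bears the melanogaster pheromone. Check that your duplication-free males court them sometimes while favouring simulans females, and that a whole melanogaster X reverses the ranking. Then split each line evenly between F1 and simulans females. Expect carriers to court even simulans females less than half as often as your controls do, and judge each candidate by the difference between targets within its own line.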